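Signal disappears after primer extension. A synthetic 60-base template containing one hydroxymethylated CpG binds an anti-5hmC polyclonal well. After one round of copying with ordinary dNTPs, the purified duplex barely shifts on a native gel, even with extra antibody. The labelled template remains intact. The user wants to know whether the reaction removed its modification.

Antibody recognition of duplex 5hmC can depend on the cytosine across the CpG. Copying placed unmodified C there, an arrangement that an antibody may barely bind despite binding 5hmC opposite 5mC or 5hmC. Neither counting modified bases nor checking 5mC cross-reactivity predicts this. The effect is not established for every antibody, so check yours. Anneal fresh labelled template separately to excess unmodified and methylated complements, then titrate antibody, including a 5mC/5mC control. Compare shifted/(shifted + free). If only 5hmC/5mC binds well, pairing can explain the missing signal without any chemical loss.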